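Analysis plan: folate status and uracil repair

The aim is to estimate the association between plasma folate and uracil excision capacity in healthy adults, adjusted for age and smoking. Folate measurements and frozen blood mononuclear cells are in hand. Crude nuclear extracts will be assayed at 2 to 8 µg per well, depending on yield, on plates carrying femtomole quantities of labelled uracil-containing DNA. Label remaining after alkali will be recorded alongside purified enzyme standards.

Cleavage of scarce immobilized DNA by crude extract reflects access to the substrate as well as enzyme content. Without competitor, apparent activity is low and decreases beyond about 0.5 µg per well, probably because other proteins coat the DNA. Dividing by protein would then penalize donors with high yields and could distort the folate association.

All samples and standards will therefore contain herring sperm DNA, initially 1 µg/ml. A titration at 8 µg of extract will fix the lowest concentration giving maximal cleavage with unaltered standards. Because evidence for the threshold is limited, we will verify that excess purified glycosylase cleaves extract-treated wells as fully as untreated ones.

Each plate's standards will be fitted to y = A·exp(−Bx) + C. Donor activity will be x = −ln[(y − C)/A]/B, with near-plateau readings repeated at lower load. Dilution series must show proportionality to protein, and falling activity per microgram will trigger another accessibility check. Lesion-free wells and uracil glycosylase inhibitor will establish specificity. Only then will activity per microgram be regressed on folate, age and smoking.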